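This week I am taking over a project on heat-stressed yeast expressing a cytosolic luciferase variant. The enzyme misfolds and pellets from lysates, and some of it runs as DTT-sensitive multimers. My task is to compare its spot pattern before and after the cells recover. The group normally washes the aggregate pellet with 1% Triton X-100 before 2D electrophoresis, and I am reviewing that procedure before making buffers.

Aggregates embedded in membranes can become larger and harder to dissolve when non-ionic detergent removes the surrounding lipid. The likely reason is that their transmembrane segments then stick to one another. For a protein of that kind, I would keep every wash free of detergent.

Our luciferase is cytosolic, however, and has no membrane anchor. It pellets because it has clumped, and disulfides alone give me no reason to change the procedure. Triton is useful here because it removes membranes that sediment alongside the aggregates.

I will keep the 1% Triton wash, collect the aggregates again and rinse with plain buffer. Next I will extract for an hour at room temperature with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, clarify, and add ampholytes to 0.5%. Both time points will get identical handling. As with any aggregate preparation, I will blot equal proportions of the extract and the SDS-dissolved residue, so that I know how much of the enzyme each gel represents.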